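In adult Drosophila, a third-chromosome stock carrying UAS-DenMark and UAS-synaptotagmin-eGFP (Syt-eGFP) gives green staining in the brain's subesophageal zone (SEZ) with different taste projection neuron drivers, whether the targeted neurons have dendrites or axon terminals there. A Gal4 driver switches on both markers in chosen neurons, where DenMark labels dendrites and Syt-eGFP labels output sites in green. The usual reading of both markers together is a dendrite that also makes local output, but here the staining alone cannot support that claim.

The likely explanation is stray expression of the Syt-eGFP reporter, possibly without Gal4. Alternatively, the signal could come from other neurons the driver labels, marker spilling into dendrites, or real output sites.

The staining also appears with sparse drivers, alongside real axon terminals. Repeating the same cross cannot identify its source. Check before interpreting SEZ signal with any driver crossed to this Syt-eGFP insertion. Whether other insertions, larvae or other regions are affected isn't established, so check there when a claim rests on faint or unexpected signal.

The cheapest check is to cross your reporter stock to flies without Gal4. Stain and image several progeny brains beside your experimental brains, with the same reporter copy number and identical settings. Omitting the primary antibody is no substitute, because it does not test for unwanted GFP expression.

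If the controls show the SEZ pattern, label it as background and consider only signal that clearly exceeds their range at the same location, or try another reporter. Do not discard everything, because real terminals can lie in the same region. If the controls are blank, expression without Gal4 does not explain your signal, but local output is still unproven.

After either outcome, test any remaining signal on a dendrite. First try labeling your neuron's membrane in a third color, preferably in single-cell clones. Check that the green spots follow its branches in single optical sections. Then see whether an independent marker of release sites, such as tagged Bruchpilot-short with its own driverless control, labels the same branches. Count the signal as evidence of local output only if it passes both checks.

Strong Syt-eGFP on a traced axon in the higher brain can still be read as output, because that call does not depend on SEZ staining.

Until your checks are done, report the neuron's main input and output regions, mention the green staining near its SEZ dendrites, and withhold the claim of local output.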